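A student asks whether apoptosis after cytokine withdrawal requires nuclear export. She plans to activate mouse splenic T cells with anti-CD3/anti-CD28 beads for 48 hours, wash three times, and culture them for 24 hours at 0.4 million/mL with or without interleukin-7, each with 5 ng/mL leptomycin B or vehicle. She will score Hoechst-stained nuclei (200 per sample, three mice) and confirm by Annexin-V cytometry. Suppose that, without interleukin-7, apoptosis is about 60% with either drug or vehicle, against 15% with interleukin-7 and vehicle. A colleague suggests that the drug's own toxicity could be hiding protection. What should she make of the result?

I start with where leptomycin B works cleanly, which is in treatments of a few hours, typically on established cell lines that often have weakened p53 or apoptotic responses. The method relies on cells tolerating the loss of CRM1 export for as long as the experiment lasts. Freshly activated T cells are poor candidates: they cycle rapidly, have intact p53 and are primed for apoptosis. Her dose, about 9 nM, blocks CRM1 covalently, and 24 hours gives ample time for p53 to accumulate and NF-κB survival signalling to falter. Neither Hoechst nor Annexin-V would distinguish that death from withdrawal-induced death.

How much toxicity would it take? If the drug completely prevented withdrawal death, survival would return to 85%, and it would have to kill just over half of those cells to leave the observed 40%. Hiding a half rescue would require killing roughly a third. Landing near 60% both ways takes some coincidence, but both amounts seem plausible in these cells, so I can't dismiss the colleague's point.

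Her design already contains the check, although its result is missing here: interleukin-7 plus leptomycin B. If that arm stays near 15%, masking is unlikely, and withdrawal death probably doesn't need CRM1, provided she confirms that export was blocked. If it approaches 60%, withdrawal adds almost nothing in the drug's presence. That could mean protection replaced by toxicity, or simply that the drug disables interleukin-7's survival signal.

I expect that arm to show substantial death, so she should not conclude from the matching 60% values that export is dispensable. She should read that control first. If it is raised, she should titrate the drug and sample at roughly 6, 12 and 18 hours, looking for a window in which a CRM1 cargo is retained in the nucleus, withdrawal death has begun, and cells given interleukin-7 remain healthy. Without such a window, this drug cannot answer her question.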